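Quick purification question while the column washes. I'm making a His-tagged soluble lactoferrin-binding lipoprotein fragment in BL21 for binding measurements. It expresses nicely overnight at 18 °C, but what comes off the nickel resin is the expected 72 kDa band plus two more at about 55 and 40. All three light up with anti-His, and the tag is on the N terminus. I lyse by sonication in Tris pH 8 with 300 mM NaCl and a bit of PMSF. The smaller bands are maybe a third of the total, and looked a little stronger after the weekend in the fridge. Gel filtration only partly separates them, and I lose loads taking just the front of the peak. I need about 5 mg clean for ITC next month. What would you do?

Your protein is most likely being clipped, since the fragments increase in the fridge. Both retain the N-terminal tag, so they have lost C-terminal sequence and nickel can't separate them. I'd try ion exchange now and order a construct with a C-terminal Strep-tag II as insurance.

1. Limit the clipping. Add a full EDTA-free inhibitor cocktail, since PMSF decays quickly, sonicate in short bursts on ice, and finish in one day. Add 1 mM EDTA after nickel elution.
2. Dilute to about 50 mM NaCl and run a Q column at pH 8, with a gradient to 600 mM over 30 column volumes. If your construct includes the acidic C-lobe patches typical of LbpB, full-length protein should elute later.
3. If the peaks overlap, use the double-tagged construct. Nickel followed by Strep-Tactin selects molecules with both ends.

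To locate the damage, blot cells boiled directly in sample buffer beside lysate and eluate. Fragments already in the cells suggest cleavage or premature termination during expression, so try a shorter induction, or Rosetta if there are rare codons. If clipping persists, intact masses will help you map the sites and redesign.

Grow enough for 15 to 20 mg off nickel and flash-freeze the purified protein. Before ITC, dialyse both partners together without EDTA and run a final gel, since fragments could distort the stoichiometry.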